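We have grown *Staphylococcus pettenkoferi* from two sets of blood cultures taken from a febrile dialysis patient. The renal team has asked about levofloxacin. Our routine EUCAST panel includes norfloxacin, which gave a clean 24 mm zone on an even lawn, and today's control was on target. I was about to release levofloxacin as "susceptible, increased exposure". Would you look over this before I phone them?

Set up a levofloxacin minimum inhibitory concentration (MIC) test and tell the team the result is pending. Your zone is about 12 mm smaller than the 36 mm typical of *S. pettenkoferi*. Resistant isolates of this species can measure 22–25 mm, so clearing the general 17 mm screen is insufficient reassurance, even with a good control. The supporting evidence is limited, and only direct testing will settle this isolate. Report from the MIC, calling anything above 1 mg/L resistant under EUCAST version 15. If you cannot obtain one, issue "not determined" and explain why.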